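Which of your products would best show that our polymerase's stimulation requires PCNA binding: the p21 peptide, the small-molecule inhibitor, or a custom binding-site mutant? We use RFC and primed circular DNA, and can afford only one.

I would choose the custom mutant, made in your polymerase's PCNA-binding motif. The p21 peptide and the usual small-molecule inhibitors occupy a pocket on PCNA that RFC also uses, so on your circular DNA, lost stimulation could simply mean failed clamp loading. Mutating that pocket on PCNA would create the same ambiguity.

For a conventional PIP box, replace the conserved hydrophobic residue and both aromatic residues with alanine. Check for additional motifs before ordering, since a second site can preserve stimulation, and specify the same tag and expression host as your wild type.

First confirm that the two enzymes have similar activity on a simple primer-template. Then compare them on circles with and without PCNA, keeping RFC, ATP and any RPA in every reaction. Reasonable starting conditions are 5 nM DNA, 10 nM RFC, 50 nM PCNA trimer, 1 mM ATP and 8 mM magnesium. Allow five minutes for loading, add limiting polymerase, and take a short time course.

Normal basal activity with little or no stimulation is the result that supports your claim, ideally backed by a pull-down showing lost binding. The mutant may even be somewhat inhibited, because RFC and PCNA can obstruct the primer end. If stimulation persists, try 100 to 150 mM salt to weaken residual contacts before pursuing a second site.

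The p21 peptide is the better purchase if you have no convincing candidate motif. In that case, load PCNA first, isolate the loaded circles by gel filtration, and then titrate roughly 0.1 to 10 µM peptide, including controls without PCNA. I would reserve the small molecule for work in cells, where its permeability is an advantage.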